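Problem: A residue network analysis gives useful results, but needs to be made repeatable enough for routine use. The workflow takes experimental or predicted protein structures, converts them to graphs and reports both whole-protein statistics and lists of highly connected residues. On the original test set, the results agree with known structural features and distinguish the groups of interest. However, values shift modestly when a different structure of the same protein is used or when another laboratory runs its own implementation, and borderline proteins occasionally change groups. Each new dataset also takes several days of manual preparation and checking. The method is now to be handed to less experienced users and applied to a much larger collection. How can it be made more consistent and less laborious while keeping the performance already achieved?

Package the existing method as one versioned, automated pipeline, and let it report borderline proteins as uncertain. Keep the settings that already work, and preserve the original test set and its outputs as the reference for every later change.

Differences between laboratories most likely come from unstated definitions. Specify the contact atoms, cutoff, treatment of sequence neighbours, edge weighting and normalisation of each statistic, and distribute the code in a container. To locate a discrepancy quickly, have both laboratories process the same prepared file and compare edge lists. Different edges point to graph construction, while identical edges with different results point to the statistics. If everything matches, the cause is preparation.

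Automating that preparation will save the most labour. Apply fixed rules for chains, assemblies, alternate conformations, ligands and hydrogens, and map residues to UniProt numbering with SIFTS. Reasonable starting points are to flag structures with under 90% coverage or resolution worse than 3 Å, and to mask predicted residues with pLDDT below 70. Users should receive a short pass, review or fail report with reasons, and inspect only the exceptions.

Some variation between structures is real and will remain. Compare them over shared residues, keep distinct functional states separate, and check for an offset between predicted and experimental models before pooling them. Estimate the normal spread from 20 to 30 proteins with several structures each, and use it to set an uncertain zone around each group boundary. Also repeat each analysis at the cutoff plus and minus about 0.5 Å, reporting as robust only the assignments and highly connected residues that persist. If too many remain unstable, try edge weights that decline smoothly with distance, although this requires revalidation.

Before handover, have a new user and a second laboratory run both the reference set and an unseen set using only the written instructions. Once the pipeline is in routine use, audit a small random sample of passes from each batch.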